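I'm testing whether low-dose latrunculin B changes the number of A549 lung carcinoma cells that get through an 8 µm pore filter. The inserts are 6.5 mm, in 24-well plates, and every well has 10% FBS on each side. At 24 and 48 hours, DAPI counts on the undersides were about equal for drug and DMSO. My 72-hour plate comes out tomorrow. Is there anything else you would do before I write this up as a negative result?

Yes, save tomorrow's plate and its medium after you take out the inserts. Disrupting actin can make cells release their hold once through the filter, and days in serum encourage the same thing. Equal DAPI counts could therefore conceal quite different numbers underneath.

Handle the inserts gently and count them normally. Draw off the bottom medium, pellet it, and tally viable cells. Put 70% ethanol on the floors to fix them, follow with two light PBS rinses, and read roughly eight random 100× fields, or the whole floor if it is patchy.

Scale up before adding anything. Divide each field average by the field's area in cm², then multiply by 1.9 for floors or 0.33 for filters. Present filter cells and lower-well cells, floaters included, separately, with their sum as estimated crossing.

A larger sum with drug would overturn your negative result, although it would not prove faster movement. Follow it with a viability check and a run with enough mitomycin C to prevent division without killing. Unless you kept the earlier wells, those time points describe only cells that stayed attached.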